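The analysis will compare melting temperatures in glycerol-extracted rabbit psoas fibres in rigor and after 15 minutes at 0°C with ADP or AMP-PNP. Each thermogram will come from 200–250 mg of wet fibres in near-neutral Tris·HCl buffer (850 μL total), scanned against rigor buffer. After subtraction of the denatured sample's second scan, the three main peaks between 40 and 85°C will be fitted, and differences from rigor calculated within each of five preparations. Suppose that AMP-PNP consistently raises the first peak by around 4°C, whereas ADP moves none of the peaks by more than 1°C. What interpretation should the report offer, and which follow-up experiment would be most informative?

Scanning calorimetry records the heat absorbed as fibre proteins unfold, and a ligand that stabilises a folded domain moves its transition to a higher temperature. The first main peak is usually assigned largely to myosin heads, with the myosin rod and actin contributing to the overlapping transitions above it.

Tris loses roughly 0.02–0.03 pH units per degree, so the buffer will be nearly one unit more acidic around the first transition than at room temperature. However, all three conditions follow the same pH course, and a further 4°C adds only about 0.1 unit. The drift may affect absolute melting temperatures, but it will not create a shift specific to AMP-PNP in these paired comparisons.

The report should therefore conclude that AMP-PNP stabilises the domain melting first, most probably the myosin head, consistent with an ATP-like conformation distinct from rigor. ADP leaves thermal stability close to that of rigor, as expected for heads that remain strongly attached to actin. Its small effect does not imply a failure to bind. Each shift should be given as the mean paired difference and confidence interval across the five preparations.

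The most informative follow-up is to repeat the scans with ADP plus orthovanadate, which traps myosin heads in an ADP·Pi-like state. A larger upward shift of the same transition would support its assignment to the heads and link their stability to the stage of the ATPase cycle.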